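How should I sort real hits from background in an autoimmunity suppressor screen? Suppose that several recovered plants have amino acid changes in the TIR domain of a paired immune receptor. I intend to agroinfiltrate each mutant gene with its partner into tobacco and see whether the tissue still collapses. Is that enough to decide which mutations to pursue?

A collapsed patch arises when transiently expressed receptor signals strongly enough to kill tobacco cells, whereas your mutants were selected for reduced autoimmunity in a whole plant. Those readouts can disagree. RPS4 A38V and L101F come from suppressed Arabidopsis slh1 lines, yet both support death when full-length RPS4 is expressed with RRS1. In the isolated TIR domain, both abolish death without appreciably changing protein levels. Why the formats differ remains unsettled.

So test each change twice. Put it in a GFP-tagged TIR fragment (residues 1–250 for RPS4) and express that alone, next to the wild-type fragment. Also coexpress the whole mutant with the autoactive partner, and separately with the normal partner plus effector. Check protein on day two and death on day three.

For RPS4, skipping the fragment can lose around one in three TIR candidates. For another receptor the benefit is unproven, but begin the same way provided its wild-type fragment kills.

Describe a fragment-only failure with normal protein as lost autoactivity of the domain, and take that allele on to crosses to test whether it causes suppression.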